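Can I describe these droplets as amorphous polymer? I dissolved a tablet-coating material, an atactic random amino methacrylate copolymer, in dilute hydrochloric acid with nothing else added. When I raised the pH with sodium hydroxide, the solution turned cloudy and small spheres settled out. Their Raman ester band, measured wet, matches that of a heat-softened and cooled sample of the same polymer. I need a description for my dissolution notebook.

The usual approach assigns the form by matching a band to an amorphous reference, which can fail when an unmeasured crystal form shares that band. That is a real concern for small drug molecules, whose droplets can crystallize and stay round. Your material, however, is an atactic random methacrylate copolymer with no drug present. Its irregular chains cannot pack into a lattice, so there is no hidden polymorph to look for. The band match is sufficient here. Record the spheres as an amorphous polymer-rich phase and carry on.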